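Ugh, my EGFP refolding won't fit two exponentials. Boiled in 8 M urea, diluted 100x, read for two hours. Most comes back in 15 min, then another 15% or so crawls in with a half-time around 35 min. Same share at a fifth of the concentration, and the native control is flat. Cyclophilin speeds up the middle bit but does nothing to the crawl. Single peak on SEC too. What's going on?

My bet is that the crawl is chromophore maturation. A 35 minute half-time and a 15% share are in the right range, and the concentration independence and single SEC peak argue against aggregation. Your cyclophilin-sensitive middle phase already accounts for at least some proline isomerisation.

There are two explanations I'd take seriously:

- Some molecules are making their chromophore for the first time. Mature chromophore normally survives unfolding, but a prep can contain dark, immature protein that gets another chance when refolded. That's especially likely with inclusion body material, but can happen in soluble preps too. The flat native control means it would have to have been stuck beforehand.
- Mature protein is escaping slowly from a monomeric folding trap. That could involve a proline buried where cyclophilin can't reach it, so your negative result doesn't exclude this.

First, repeat the boil with 5 mM dithionite to reduce the chromophore, dilute into aerated buffer without dithionite, and fit one exponential to get the maturation rate. Fit your original trace to three, leaving the rates free. If the slowest matches, treat it as maturation and report it separately, with folding fractions of A1/(A1 + A2) and A2/(A1 + A2). Say whether your yield includes it.

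Oxygen gives a further check, because maturation needs it and folding doesn't. Refold in a sealed cuvette of degassed, well-buffered solution with about 10 mM glucose, 0.1 mg/mL glucose oxidase and some catalase. Run native EGFP alongside, since the scavenger makes acid and can dim it. If the crawl vanishes and returns on thorough aeration, it's maturation. Intact mass on the starting stock is a good cross-check, as uncyclised protein is 20 Da heavier than mature.

If it is maturation, refold a batch, leave it in air overnight, repurify the monomer and repeat. The crawl should largely disappear. That's also an easy test if going anaerobic is a nuisance.

If it survives, try unfolding in 6 M guanidinium chloride at room temperature, allowing time for the signal to disappear completely. I'd switch anyway, because boiling urea generates cyanate, and carbamylated protein may fold differently. A phase that persists through all that is probably real folding. Either way, record for four hours, since two is too short to pin down that rate and its plateau.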